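In situ hybridization is meant to show which cells contain a particular RNA. Applied to a whole fish retina, it identifies cone cells well but can undercount them, probably because the processing dislodges some. The remainder label clearly, giving little warning.

EDTA is meant to separate ribosomes into two subunits by binding magnesium. It also loosens their RNA and frees certain proteins, so recognizable subunits emerge with some of their members missing. In both examples, the bulk of a specimen comes through preparation while its less secure parts apparently do not.

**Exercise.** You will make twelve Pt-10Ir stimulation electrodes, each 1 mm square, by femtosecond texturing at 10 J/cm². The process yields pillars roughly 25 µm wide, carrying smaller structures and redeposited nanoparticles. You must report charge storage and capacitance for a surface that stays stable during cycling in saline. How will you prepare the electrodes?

**Solution.** Unwanted material sits beside fine, valuable material, and any effort to free the first strains the second. The pillars, like the retinal sheet or the subunits, will remain recognizable. Their smaller structures, like the cones or loose proteins, may vanish, leaving you to report too little benefit from texturing. An untreated retina can be counted instead, but an untreated electrode will not serve, because its particles detach during cycling.

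Avoid the customary ethanol sonication. Just one minute can remove 5–10 µm pieces of this texture and lower both readings. A CO₂-snow jet achieves about the same stability, removes pieces only up to 2–4 µm, and generally preserves more performance.

Secure each part and spray at about 30° to the stage, using paired images of the same sites to find the lightest effective treatment. Confirm stability against uncleaned controls with 45 cycles at 50 mV/s, from −0.6 to 0.8 V against Ag/AgCl.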